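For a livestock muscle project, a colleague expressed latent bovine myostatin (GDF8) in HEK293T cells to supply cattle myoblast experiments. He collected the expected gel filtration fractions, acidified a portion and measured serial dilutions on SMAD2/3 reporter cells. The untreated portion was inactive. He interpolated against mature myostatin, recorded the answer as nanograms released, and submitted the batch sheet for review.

Reading an acidified sample straight off a standard curve is customary, but it credits myostatin with everything the reporter detects. A latent host factor, perhaps TGFβ, would also be inactive beforehand and dose-dependent afterward. Most of his signal may be real, but this background is too sparsely documented to assume its size.

He should repeat the non-saturating dilutions in paired wells, adding 100 nM of the selective antagonist GASP1 to one of each pair. After converting both responses to concentrations, he should multiply their difference by the dilution factor. GASP1 must fully inhibit a comparable standard dose.

The batch also needs an empty-vector counterpart, matched in volume, fractions and concentration. Both, plus buffer, should spend an hour at pH 2.5 before neutralization. The counterpart should account for the uninhibited remainder and allow recovery of spiked standard, and corrected dilutions should agree.

Reporters transfected with TLL2 protease the previous day provide acid-free confirmation, with mock, GASP1 and no-TLL2 controls. The sheet should state GASP1-sensitive myostatin equivalents, because active ligand may remain prodomain-bound.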